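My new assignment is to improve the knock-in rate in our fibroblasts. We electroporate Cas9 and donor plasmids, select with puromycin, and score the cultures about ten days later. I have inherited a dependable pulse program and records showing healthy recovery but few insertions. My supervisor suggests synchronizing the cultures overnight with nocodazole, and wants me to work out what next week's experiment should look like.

The program is only known to be dependable for untreated cells. After a night of arrest, the same pulses could wipe out most of my sample, so synchronization means choosing the voltage again.

I will add 0.7 µg/ml nocodazole 15 hours before harvest and try 75%, 85% and 100% of our voltage. If we normally use 300 V, the best setting is probably near 250 V. For survival, I will divide each next-day live count by that of an identically treated and seeded unpulsed well. The largest yield of live transfected cells decides.

Is the arrest even worthwhile? Its gain is slight, whereas drug present during the pulse might multiply apparent insertion about fourfold. I will therefore give untreated cells 70 µg/ml in the cuvette, keep their usual program, and plate them into plain growth medium, changing it 15–18 hours later.

That promise comes from a single reporter system, and not every group sees a benefit. A parallel DMSO cuvette will test it here. Puromycin resistance cannot prove targeting, so I will sequence PCR products spanning both junctions.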